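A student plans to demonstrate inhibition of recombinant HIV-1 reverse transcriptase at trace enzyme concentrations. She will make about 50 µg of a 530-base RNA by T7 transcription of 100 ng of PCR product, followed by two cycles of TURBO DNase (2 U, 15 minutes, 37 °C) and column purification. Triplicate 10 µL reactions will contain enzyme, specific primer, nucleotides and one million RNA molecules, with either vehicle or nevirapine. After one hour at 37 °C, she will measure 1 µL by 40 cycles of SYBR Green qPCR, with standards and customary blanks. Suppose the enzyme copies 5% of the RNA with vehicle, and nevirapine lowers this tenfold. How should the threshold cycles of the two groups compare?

Let's imagine that the blanks are clean and the standards linear, yet nevirapine appears to do little. Working backwards, we would need amplifiable material in both groups that the enzyme never made. The obvious candidate is the PCR product used for transcription, which travels with the RNA and would be invisible to a water blank.

We can count how much there could be. The 100 ng of template is roughly 2 × 10^11 duplexes, and 50 µg of RNA is roughly 2 × 10^14 molecules. Assuming similar column recovery, a million RNAs would bring about 1,000 duplexes, or 2,000 strands, even if the DNase did nothing. The enzyme makes 50,000 cDNA strands with vehicle and 5,000 with drug. Complete DNase failure therefore gives us 52,000 against 7,000, still a gap of about 2.9 cycles. To halve the expected gap, we would need roughly eight times more DNA than she started with. Two digestions should remove the great majority, and even 1% survival adds only about 20 strands.

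Could we also be making cDNA after the hour ends? Active enzyme enters the qPCR mix just as the reversible inhibitor is diluted, so some catch-up is possible. However, the enzyme and RNA are diluted too, and the first denaturation ends the activity. It would take a prolonged warm wait to rival an hour's synthesis, and setting up on ice or heating the reactions first prevents it.

So we expect the nevirapine group to cross threshold about 3.3 cycles later than vehicle, or about 3.6 at 90% PCR efficiency. Each qPCR receives roughly 5,000 or 500 cDNA copies, both comfortably measurable, probably in the mid-to-high twenties of cycles. An RNA-containing, no-enzyme control should come up much later or stay flat, and residual template should not obscure the inhibition.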